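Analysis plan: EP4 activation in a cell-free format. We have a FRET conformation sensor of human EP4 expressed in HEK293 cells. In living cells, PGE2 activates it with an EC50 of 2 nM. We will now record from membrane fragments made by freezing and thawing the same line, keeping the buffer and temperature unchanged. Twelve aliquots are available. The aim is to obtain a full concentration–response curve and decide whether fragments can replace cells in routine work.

Working assumption. We will design for a fragment EC50 of 20 to 60 nM, or 10 to 30 times the cellular value. Prostanoid receptors often lose ligand affinity when cells are disrupted. The cause is unknown, and neither an unamplified sensor nor matched buffer prevents it. A series centred on 2 nM could stop short of the plateau, and normalizing to its top point would understate the EC50.

Step 1. Prepare PGE2 at 0.6, 2, 6, 20, 60, 200, 600 and 2,000 nM, with equal solvent throughout. This reaches about 97% of maximum after a 30-fold shift and still brackets an unchanged EC50.

Step 2. Use one aliquot as a pilot. Apply A = 20 nM, followed by a saturating dose to the same sample. Divide the first baseline-corrected response by the second to obtain f. Assuming a Hill slope of one, EC50 = A(1 − f)/f. Fractions of 0.91, 0.50 and 0.25 correspond to about 2, 20 and 60 nM. Recentre the series if needed.

Step 3. Record intact cells alongside the fragments. Normalize each curve only after confirming that its highest concentrations give a plateau.

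Step 4. Examine raw baselines and amplitudes. A flat trace could mean that the sensor is already active, in which case more PGE2 may not help.

Step 5. Fit exponential decays to agonist washout in both preparations. Faster washout from fragments would support a loss of affinity. Antagonist Schild plots are an alternative check.

Step 6. Report each EC50 with its preparation, together with their ratio. If they differ, fragment values will not be substituted for cellular ones.

Limits. The expected shift rests on one laboratory's work in HEK293-derived cells, and results elsewhere are mixed. It serves only to choose concentrations, and our paired curves will establish whether it holds here.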